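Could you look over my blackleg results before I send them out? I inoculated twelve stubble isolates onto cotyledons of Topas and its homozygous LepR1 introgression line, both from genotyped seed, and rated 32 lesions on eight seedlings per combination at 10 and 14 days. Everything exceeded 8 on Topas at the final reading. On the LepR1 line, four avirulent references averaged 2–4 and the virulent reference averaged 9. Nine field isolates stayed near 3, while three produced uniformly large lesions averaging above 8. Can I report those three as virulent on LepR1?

Yes, the ordinary reading is right here.

High scores become doubtful when a resistance gene sits in a background that expresses it weakly, as can happen in Westar-derived material. On such a line, some avirulent isolates reach 7 or 8 while others stay low, so a single good control proves little. The remedy is to retest in a background that expresses the gene strongly. Your LepR1 is already in Topas, which is the background you would use for that retest, and your references confirm that it is working.

You can finish the analysis with the data you have.

1. Record the seed lots and their genotypes. Lots with the same name can carry different genes, and your genotyping settles which ones you used.
2. Present the scores on plain Topas. Every isolate exceeded 8 by day 14, so poor inoculum does not explain the low scores on the LepR1 line, and no inoculation needs repeating.
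3. Take your cutoffs from the references. The four avirulent isolates fall within the expected range of roughly 2–5, and the virulent one is above 8, leaving a wide gap between the classes.
4. Tabulate the individual lesions for both dates as usual. Early restriction followed by collapse, or a mixture of resistant and susceptible lesions, can signal weak expression. The uniformly large lesions you describe are what virulence should look like.
5. Compare each isolate across the two hosts. The three that cause about as much disease on the LepR1 line as on Topas are virulent. The nine that stay near 3 are avirulent.

A second host background is unnecessary. Report that three of the twelve isolates were virulent on LepR1 in cotyledon tests, and name the line you used. Keep the conclusion to that, since a seedling assay does not establish how a LepR1 crop will perform in the field.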